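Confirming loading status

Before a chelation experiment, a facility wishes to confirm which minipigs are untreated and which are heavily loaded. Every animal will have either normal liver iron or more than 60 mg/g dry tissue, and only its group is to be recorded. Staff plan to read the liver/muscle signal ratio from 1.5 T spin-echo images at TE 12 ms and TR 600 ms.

When minipig iron must be quantified at or below 34 mg/g, with this TE and a TR of 300–1000 ms, liver signal alone fits biopsy better than the ratio on at least one 1.5 T machine. Here, however, the task is to separate two distant groups, and the ratio's extra scatter is tiny beside that gap.

Measure 10 × 10 mm regions of uniform liver and paraspinal muscle on one slice, and divide the liver mean by the muscle mean. Assign the animals in the distinctly low cluster to the loaded group.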